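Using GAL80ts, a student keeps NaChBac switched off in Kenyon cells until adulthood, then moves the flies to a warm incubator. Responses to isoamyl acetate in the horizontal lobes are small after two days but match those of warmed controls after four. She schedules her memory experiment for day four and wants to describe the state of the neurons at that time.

**How can such a rebound arise?** Slow channel-driven depolarisations probably admit calcium, which local compensation amplifies. The mechanism is unproven, but axons can respond normally with hardly any spiking.

**What should she measure?** She should patch somata on day four and count narrow spikes, omitting plateaus, across graded current injections. Fewer spikes than in warmed controls at the same current indicate reduced excitability.

**What if she cannot patch?** She should average odour-evoked ΔF/F over every cell body, responsive or not, because somatic signals stay low when the lobes recover.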